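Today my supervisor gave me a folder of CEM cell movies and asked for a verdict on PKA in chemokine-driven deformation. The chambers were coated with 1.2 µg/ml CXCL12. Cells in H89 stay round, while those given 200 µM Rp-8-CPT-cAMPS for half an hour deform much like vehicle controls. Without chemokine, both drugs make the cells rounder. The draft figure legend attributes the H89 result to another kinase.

That legend is premature. The Rp compound evidently does something at rest, and since it competes with cAMP, a chemokine-induced rise could defeat it. I can't assume cAMP falls just because CXCR4 couples to Gi. In CEM cells, CXCL12 pushes it up within tens of seconds, partly through calcium.

The key experiment is a weaker coating. I'll run 0.3 and 0.4 µg/ml beside the original with identical drug pretreatment, making sure vehicle cells still deform. At five minutes I'll score 4 × area/(π × major axis²), taking the change from each treatment's chemokine-free control so that baseline rounding doesn't fool me.

Next I'll image cAMP and PKA sensors at ten-second intervals with soluble CXCL12, titrated separately. BAPTA-AM (20 µM, 30 minutes) will test the calcium contribution. Competition is only an inference so far, so I'll also watch for PKA breaking through the antagonist at high ligand.

Finally, I'll try cell-permeant Ht31 (20 µM, one hour) and its inactive control on the full coating. I'll say PKA contributes if it activates first, the antagonist works on weaker coatings and Ht31 blocks deformation.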